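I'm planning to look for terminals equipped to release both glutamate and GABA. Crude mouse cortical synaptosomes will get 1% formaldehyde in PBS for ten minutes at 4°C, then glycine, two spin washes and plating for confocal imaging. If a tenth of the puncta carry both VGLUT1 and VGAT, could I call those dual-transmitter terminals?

**Best answer:** You would be treating closeness after processing as closeness in life. Preservation can bring things together reproducibly. In resin-embedded muscle, X-rays can show a convincing filament lattice whose tight spacing comes from the preparation.

In your case, an excitatory terminal stuck to an inhibitory one could appear as one punctum. You would overcount dual terminals, so that result alone wouldn't establish them.

Formaldehyde clumps synaptosomes even under your mild conditions, probably because glycine cannot fully stop its reversible chemistry. Replace it with the crosslinker EGS, at 2–2.5 mM for ten minutes, and quench with 50 mM glycine. The particles are negatively charged and will attach unaided to positively charged polylysine glass over an hour, so wash them there.

Pelleting alone can produce double positives on the scale you describe, so cut spins and waiting. Since transporter overlap is your question, it cannot also be your control. Mix separately dyed aliquots before processing and count two-dye objects, remembering that same-colour aggregates go undetected.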